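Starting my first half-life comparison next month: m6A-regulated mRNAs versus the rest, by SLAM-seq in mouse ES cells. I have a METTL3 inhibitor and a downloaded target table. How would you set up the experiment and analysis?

I'd run a pulse-chase with inhibitor and DMSO in three independent replicates, and ask whether targets are stabilised more than other mRNAs. That is stronger than comparing raw half-lives, because targets also differ in length and expression.

First, pilot 4sU toxicity and inhibitor dose. For STM2457, try 5 to 20 µM and confirm m6A loss in purified mRNA, ideally by mass spectrometry. Label with 100 µM 4sU for 12 hours, refreshing every three hours. Add inhibitor about six hours before labelling so that labelled RNA is made without m6A, and maintain it throughout. Wash, chase with 10 mM uridine, and collect at 0, 0.5, 1, 2, 4, 8 and 12 hours, plus a no-4sU control. Protect samples from light, alkylate with iodoacetamide and sequence about 20 million reads per 3′ library.

Count conversions with SLAM-DUNK, mask SNPs, subtract background and fit exponential decays, correcting for growth. Plot cumulative distributions of log2 half-life ratios for targets and non-targets matched on expression, 3′ UTR length and baseline half-life. Check that your table comes from mouse ES cells, and group targets by site count, since stabilisation that rises with count is persuasive. If it comes from other cells or an insensitive assay, check entries against an ES cell map of METTL3-dependent m6A and plot confirmed and unconfirmed targets separately, since doubtful members can distort the comparison.

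If long treatment slows growth or shifts pluripotency markers, use a single two-hour pulse with GRAND-SLAM. It is cheaper too, but assumes steady state and measures long half-lives less precisely.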